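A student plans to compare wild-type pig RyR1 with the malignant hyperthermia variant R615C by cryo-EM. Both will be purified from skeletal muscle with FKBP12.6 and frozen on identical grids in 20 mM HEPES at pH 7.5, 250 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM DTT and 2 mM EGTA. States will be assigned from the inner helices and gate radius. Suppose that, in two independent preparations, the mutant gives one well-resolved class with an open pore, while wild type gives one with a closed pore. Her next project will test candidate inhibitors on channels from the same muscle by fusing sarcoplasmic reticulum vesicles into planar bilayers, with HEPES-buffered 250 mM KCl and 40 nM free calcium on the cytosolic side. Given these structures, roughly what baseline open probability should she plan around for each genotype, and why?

An open mutant structure and a closed wild-type structure tempt us to predict open probabilities near one and zero. For that to follow, the particles on the grid would have to represent the same balance of states as channels in a membrane.

Some doubts can be set aside. The pore was judged from the inner helices and gate radius, so movement of the cytoplasmic shell has not been mistaken for opening. Two preparations make an accident unlikely, and matched conditions point to a real effect of the mutation. Contaminating calcium is also an unlikely activator in 2 mM EGTA.

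However, matched conditions do not make either sample native. These channels sit in CHAPS with only a trace of DOPC, a ratio of 375 to one by weight. Replacing a membrane with detergent changes the forces on the pore helices, and a mutation that weakens the closed state could tip the channel open there while wild type stays shut. Repeating the preparation would reproduce that effect. Moreover, one well-resolved class describes the particles that survived selection and aligned well, so it cannot be read as a fraction of time spent open.

Now consider the bilayer. The channels arrive in vesicles without having been solubilised, and they meet 40 nM calcium with no ATP or caffeine. RyR1 needs roughly micromolar calcium for substantial activation. The absence of magnesium removes a brake but supplies little drive to open. The animal offers a further check: pigs carrying R615C generally function normally until stress or anaesthetics trigger a crisis. Magnesium and the voltage sensor help restrain their channels, so this is not decisive, but it fits a sensitised channel better than one that stands open unaided.

She should therefore plan around an open probability near zero for both genotypes, roughly 0.01 or less, with the mutant perhaps somewhat higher. We can be fairly confident that both will be mostly closed, but much less sure of the difference between them. Since that leaves almost nothing to inhibit, she should test her compounds after raising cytosolic calcium to about 5 to 10 µM with ATP, using each channel's activated level as its own reference.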